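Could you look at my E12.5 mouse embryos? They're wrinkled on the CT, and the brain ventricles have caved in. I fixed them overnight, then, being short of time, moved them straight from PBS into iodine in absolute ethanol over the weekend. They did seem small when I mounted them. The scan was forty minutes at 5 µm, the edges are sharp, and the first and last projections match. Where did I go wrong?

The likeliest mistake was the jump from PBS straight into absolute ethanol. E12.5 embryos are mostly water, and abrupt dehydration shrinks them unevenly, wrinkling the surface and pulling the thin brain walls into the ventricles. That fits their looking small at mounting. Sharp edges and matching projections argue against movement or drying in the scanner, so keep your scan settings.

Weak fixation could have contributed, although overnight in fresh 4% PFA is normally enough. Brief drying during transfer can also collapse them, so keep them submerged.

Next time, fix overnight at 4°C, wash in PBS, and go through 30%, 50%, 70%, 80%, 90% and two changes of 100% ethanol, for about an hour each with gentle rocking. Then stain in 1% iodine in ethanol overnight, which is plenty at this age. Even graded dehydration causes some shrinkage, so treat all groups identically.

If ventricle shape or volume matters, I'd skip ethanol altogether. Stain for about a day in aqueous Lugol's at 0.025 to 0.1 N iodine, buffered to around pH 7 because acidification also shrinks tissue. Rinse briefly, mount in 1% low-melting agarose and scan that day. If they still distort, hydrogel stabilisation before staining, as in the STABILITY protocol, is the fallback.

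Try two or three spare embryos first, photographing them at the same magnification after fixation, after staining and after mounting. Comparing crown-rump lengths will show which step is costing you size.

You can rehydrate one of the present batch through descending ethanols, but the ventricles are unlikely to recover. These embryos may still serve for gross anatomy, though I wouldn't use them for measurements or to call a brain phenotype.

When you're next short of time, leave the fixed embryos in PBS in the fridge. They'll be fine until Monday.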